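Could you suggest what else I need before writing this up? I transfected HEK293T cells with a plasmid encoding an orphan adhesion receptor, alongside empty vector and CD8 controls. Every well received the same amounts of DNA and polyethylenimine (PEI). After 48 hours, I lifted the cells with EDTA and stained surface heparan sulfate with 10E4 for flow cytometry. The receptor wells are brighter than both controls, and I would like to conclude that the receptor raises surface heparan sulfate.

PEI binds heparan sulfate proteoglycans and promotes their internalization, so your controls may be depleted. A receptor that slows this loss would outshine both controls at identical doses without changing resting levels.

Repeat all three plasmids with Lipofectamine as your primary comparison, with a parallel PEI set and untreated cells. Harvest everything together without trypsin and stain with 10E4.

First compare each empty vector with untreated cells. Lipids can also engage proteoglycans, so if Lipofectamine shifts staining, try electroporation or stable inducible expression. Confirm similar surface receptor expression with both reagents, using a probe that does not bind heparan sulfate.

For each reagent, calculate R = receptor / empty vector from background-subtracted median fluorescence. Estimate reagent dependence as log(R with PEI) − log(R with lipid), with a confidence interval across independent transfections.

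Your conclusion is supported if the receptor raises staining with both reagents and exceeds untreated cells. A rise only with PEI, toward the untreated level, suggests protection from loss and should be reported as PEI-dependent. Evidence for such protection is thin, so let these controls decide.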